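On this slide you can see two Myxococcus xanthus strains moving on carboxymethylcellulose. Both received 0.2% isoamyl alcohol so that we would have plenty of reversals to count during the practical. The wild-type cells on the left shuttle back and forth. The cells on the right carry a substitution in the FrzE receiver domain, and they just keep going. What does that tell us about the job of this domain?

Notice that our only dose lies on the wild-type plateau. Up there, losing a brake can look like losing the kinase. Receiver mutants actually reverse more than wild type at low doses, then nearly stop at high ones, probably from too much signal. So titrate from zero, beside a kinase null, and find where mutant and wild type cross. Then delete the amplifier FrzZ from the mutant. If signal were lacking, weakening it further could not help. If reversals return, you have evidence of excess, although the mechanism remains unresolved.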